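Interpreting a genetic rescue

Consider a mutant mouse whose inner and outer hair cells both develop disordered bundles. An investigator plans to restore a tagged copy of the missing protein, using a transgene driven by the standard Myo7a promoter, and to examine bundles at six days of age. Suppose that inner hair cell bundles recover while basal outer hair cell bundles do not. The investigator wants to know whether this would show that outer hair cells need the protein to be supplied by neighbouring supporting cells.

A quick reading would assign a role to supporting cells when the outer hair cells might never have received the protein. In six-day-old Myo7a::Actin-GFP mice, the promoter drives clear inner hair cell expression, whereas outer cell expression is weak in the apex, occasional in the middle turn and essentially absent in the base. Should the rescue transgene follow that pattern, it would produce the supposed result with no contribution from supporting cells. Antibody staining for native MYO7A is no guide, because it labels hair cells in all turns.

Expression must therefore be mapped before rescue is interpreted.

1. Collect a few transgenic cochleae at six days. Stain for the tag and for MYO6, which identifies hair cells whether or not they express the transgene.

2. Image the apical, middle and basal turns with the same settings.

3. Within each turn, divide the number of tagged inner hair cells by the total number of inner hair cells. Do the same separately for outer hair cells. This separation matters most, since bright inner cells can make a whole preparation look successful.

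4. Where protein level matters, divide tag intensity by MYO6 intensity, which is steady along the neonatal cochlea.

If basal outer cells express enough, retain the promoter and treat their failure to recover as a finding worth pursuing. If both cell types are dim, troubleshoot the construct and its detection. If inner cells are bright and basal outer cells are too dim, the experiment has not tested rescue in those cells, and another driver is needed.

A first option combines Atoh1-Cre or Gfi1-Cre with the ubiquitous CAG promoter, a loxP-flanked stop cassette, the coding sequence and a polyadenylation signal. Better coverage is not guaranteed, so repeat the counts and check onset, effects on hearing and expression in other cells, particularly supporting cells, where it would confound this question. Draw conclusions about rescue only with a driver shown to reach basal outer hair cells at six days.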